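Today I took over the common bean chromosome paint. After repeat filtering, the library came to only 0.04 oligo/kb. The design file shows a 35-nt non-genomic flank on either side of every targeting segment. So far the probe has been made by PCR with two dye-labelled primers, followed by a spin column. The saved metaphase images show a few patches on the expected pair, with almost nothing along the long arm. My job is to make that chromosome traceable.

These patchy images come from widely spaced probe strands carrying one dye apiece. PCR makes both strands, and after denaturation each can find its complement in the chromosome. Their flanks have no genomic partner, so they remain available for labelled secondary oligos.

The design file makes it look as though I need two secondaries. On the slide, though, there are four sites: two flanks on one strand and their reverse complements on the other. The ceiling per strand is 1 + 2 × (flanks occupied). Filling half the sites averages three dyes and filling all gives five, so stopping at two would give up 40% of the theoretical signal.

It feels wrong to put complementary oligos in one tube. Some may anneal, but four denatured with the probe should still paint more brightly, particularly where oligos are scarce. Here is what I will do.

1. I will shorten each flank by the 2 nt touching the genomic segment, to give the dye space.
2. I will buy both 33-mers and both reverse complements, with the primers' dye on each end, and pool them as a 10 µM working solution.
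3. I will keep the labelled 20-nt primers and column cleanup. Making single strands with exonuclease is unlikely to add useful brightness.
4. I will bring about 1 µL of probe and 1 µL of the pool to 18–20 µL in formamide, SSC and dextran sulfate mix.
5. I will denature the whole mixture, apply it to a denatured slide, hybridize once overnight at 37°C and wash as usual.

The evidence is narrow and I cannot assume it transfers to bean. My first run will include zero, two and four secondaries at a fixed exposure, and I will look for the long arm to brighten in that order. Then I will titrate against background. Repeat blocks without oligos will still be gaps.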